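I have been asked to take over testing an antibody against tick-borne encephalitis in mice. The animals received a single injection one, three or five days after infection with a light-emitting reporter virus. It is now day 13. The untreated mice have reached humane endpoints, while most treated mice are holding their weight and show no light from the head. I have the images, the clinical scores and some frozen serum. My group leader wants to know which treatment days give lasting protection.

The usual approach is to count healthy mice once the controls are gone, but that could greatly overstate survival. One dose may only postpone disease, even with normal immunity, and virus may still be replicating at the inoculation site while the brain looks clear.

My priority is therefore to extend follow-up to several months. Rebound can come two to three weeks after dosing, and deaths more than two months after infection. Today's good health should barely move my forecast, since delay and protection both predict it.

I will analyze each dosing day separately, using the images to check that our schedule spans the periods before and after nervous system invasion. I expect earlier treatment to work better, but there is thin evidence of exceptions, so long-term survival must decide.

Next I need the antibody's half-life from serum. The fraction remaining is 0.5^(days since dosing/half-life). If the half-life is 13 days, about half remains at two weeks and a third at three. Virus can surge even at those levels.

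Throughout, I will image each mouse's inoculation site, spine and brain. New or rising brain signal will prompt closer welfare checks, because it can precede illness by days.

I also need two more groups. Treated mice lacking adaptive immunity will show how much delay the antibody provides without it. If intact mice rebound on the same schedule, host control has probably failed. An equally neutralizing antibody with disabled Fc effector functions will show how much survival depends on more than neutralization.

Finally, I will test apparent cures by quantitative RT-PCR. Imaging can miss burdens below roughly 10,000 transcripts per microgram of brain RNA, and healthy survivors can carry viral RNA for months.

I will read small differences between small groups cautiously. Findings vary among labs, so I must check these expectations with our own virus, antibody and dose.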